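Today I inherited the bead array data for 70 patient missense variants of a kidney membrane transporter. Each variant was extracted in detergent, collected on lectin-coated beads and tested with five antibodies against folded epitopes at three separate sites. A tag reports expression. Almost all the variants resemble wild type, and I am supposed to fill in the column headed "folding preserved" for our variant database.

What did those beads actually sample? They held transporter that survived extraction and stuck to a lectin. That could be a favorable subset, or detergent could have changed which epitopes are exposed. Protein still in membranes might look much worse, so I cannot fill in that column yet.

I need the same antibodies on fixed, permeabilized cells, read by flow cytometry. Above all, I need the normal-looking variants in that run, since any overlooked defects are among them.

I will titrate both assays into the linear range against wild type and score binding as 100 × (variant − mock)/(wild type − mock). Variants with tag signals under about 40% get set aside. For the others, all five antibodies below 50% means possible global misfolding. With replicates, I can then enter each as retained in both, impaired in both, or format-dependent, and check surface delivery for that last group.

Such disagreement has only been shown narrowly, and cell staining can miss things too. For now, the column should read "binding retained after extraction and lectin capture."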